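What does a control remove, besides the thing being tested? In test-tube reactions with the shortened enzyme HUWE1, a carrier protein unable to carry its cargo, ubiquitin, can apparently still promote product formation. Leaving it out removes its presence along with its chemistry, so it looks active.

In a rodent malaria parasite, candidate gene activators are attached to the DNA-binding protein TetR. A drug that releases the pair silences a reporter, seemingly proving the candidate works, yet TetR alone can drive that reporter. Both controls take away too much.

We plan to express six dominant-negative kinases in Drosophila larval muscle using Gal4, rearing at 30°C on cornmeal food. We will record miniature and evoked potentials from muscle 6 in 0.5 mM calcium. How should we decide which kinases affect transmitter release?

Each kinase arrives with Gal4, as each activator arrives with TetR, and wild type lacks both. The driver's effects could therefore be assigned to a kinase.

At 30°C, a muscle driver alone can lower quantal size by 35–40% and raise quantal content by about half, for unknown reasons. Demanding a difference from both driver and driverless larvae discards real hits, because blocking this compensation can return content to wild-type levels. Heat adds a complication that matching cannot remove: with receptors impaired, it can defeat compensation.

1. Rear wild-type, heterozygous driver, transgene-only and experimental larvae together.
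2. Divide mean evoked by mean miniature amplitude for each junction's quantal content.
3. Compare driver with wild type to measure the offset, and transgene-only with wild type to detect leak.
4. Call hits against the driver alone.
5. Retest them at 25°C, verifying expression.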